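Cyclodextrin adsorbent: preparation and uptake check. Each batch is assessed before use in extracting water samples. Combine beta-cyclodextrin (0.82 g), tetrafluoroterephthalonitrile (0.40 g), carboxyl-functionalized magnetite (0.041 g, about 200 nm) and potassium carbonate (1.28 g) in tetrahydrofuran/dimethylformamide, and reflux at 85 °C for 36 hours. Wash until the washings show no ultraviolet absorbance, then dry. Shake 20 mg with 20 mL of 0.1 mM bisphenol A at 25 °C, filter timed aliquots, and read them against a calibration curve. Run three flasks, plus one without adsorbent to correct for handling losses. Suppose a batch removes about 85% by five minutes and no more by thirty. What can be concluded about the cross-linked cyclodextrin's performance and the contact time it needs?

What I'm reading is presumably the ultraviolet absorbance of bisphenol A left in the filtrate, near 276 nm, so I first ask what would lower it if the polymer did nothing. Glass and filters can take up bisphenol A, but the flask without adsorbent measures that loss. Leached aromatics or fine particles would add absorbance and make removal look worse, and the washing makes much leaching unlikely. With an inactive solid, I'd expect readings close to the control, nowhere near an 85% drop.

Could the magnetite be supplying or hiding uptake? It is about 3% of the combined monomer and particle mass, although its share of the product will be higher if the polymer yield is modest. Solid 200 nm particles have only roughly 6 m² of surface per gram, and their carboxylated surface has little attraction for neutral bisphenol A. Even a few milligrams couldn't plausibly hold the 0.39 mg removed. They are also far too large to enter cyclodextrin cavities or small pores. To spoil the result they would have to seal off or disrupt much of the network, which is unlikely at this loading and doesn't fit uptake finishing within five minutes.

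I also wonder whether the plateau just means the sites are full. The flask loses 1.7 µmol, against very roughly 10 µmol of cyclodextrin in 20 mg of polymer, so it looks like ordinary equilibrium with about 15 µM left in solution.

I'd conclude that the cross-linked cyclodextrin is a fast, effective adsorbent and that the batch passes. It removes about 85% at 1 mg/mL, equal to roughly 19 mg/g, which is its uptake under these conditions and not its maximum capacity. Five minutes of shaking is sufficient in this test, and extending it to thirty gains nothing.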